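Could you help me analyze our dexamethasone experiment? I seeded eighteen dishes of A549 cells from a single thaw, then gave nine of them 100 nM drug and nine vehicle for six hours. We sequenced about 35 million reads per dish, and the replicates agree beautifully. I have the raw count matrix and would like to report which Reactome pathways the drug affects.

Dishes from one thaw often differ so little that much of their variation comes from sampling reads. That noise shrinks proportionally as counts rise, so abundant responsive genes can earn enormous signal-to-noise scores. Standard GSEA compares these against shuffled labels, where the extremes vanish, and can flag pathways with no excess of responding genes. Nine replicates will not prevent this.

I would start by getting edgeR dispersions from your raw matrix. Values near or below 0.01 are a strong warning, but cell lines vary. Next, apply median-of-ratios normalization, compute (treated mean − vehicle mean)/(treated SD + vehicle SD), and make a boxplot for each successive 1,000 genes in order of abundance.

Should the boxes keep growing past a few dozen reads, submit every expressed gene's signed score to GSEAPreranked, selecting the classic statistic. Level boxes with dispersions mostly above 0.1 would justify ordinary sample permutation.

Finally, look for hits resting on a few abundant leading-edge genes, and retest your main pathways with camera, because preranked gene-set permutation overstates significance for correlated genes.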